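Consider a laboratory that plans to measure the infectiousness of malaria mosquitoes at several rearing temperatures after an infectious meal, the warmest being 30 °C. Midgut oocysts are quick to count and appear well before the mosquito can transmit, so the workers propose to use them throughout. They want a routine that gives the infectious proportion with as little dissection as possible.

Oocysts are a sound proxy only if their carriers go on to develop salivary gland sporozoites. With certain laboratory Anopheles gambiae and Plasmodium falciparum, practically all surviving carriers do so at moderate temperatures, but only about one in seven does when kept throughout at 30 °C. The numbers may vary with strain, species and oocyst load. Above 28 °C, therefore, score glands unless a check shows it to be unnecessary.

To check, split a single infectious feed between 25 and 30 °C. Examine about 50 midguts per group shortly before the oocysts burst. Then examine glands from about 50 mosquitoes per group on each of two late days, roughly days 12 and 15 at 30 °C and a few days later at 25 °C. Enlarge the samples if infections are scarce, and sample later if prevalence is still rising.

Where gland and oocyst prevalence agree, carry on with midguts alone. Where the hot group levels off well below its oocyst prevalence while the cooler group agrees, take the gland-to-oocyst ratio as conversion and multiply oocyst prevalences at that temperature by it.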